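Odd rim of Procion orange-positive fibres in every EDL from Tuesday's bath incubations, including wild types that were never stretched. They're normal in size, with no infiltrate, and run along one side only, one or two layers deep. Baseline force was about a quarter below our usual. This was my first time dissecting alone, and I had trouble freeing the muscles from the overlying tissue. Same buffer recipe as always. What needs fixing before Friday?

The dissection needs fixing. A one-sided rim in unstretched wild types suggests surface fibres torn while you freed the muscle, which would also explain the low force.

1. Cut the distal tibialis anterior tendon and lift that muscle away gently, snipping the fascia instead of pulling.
2. Handle the EDL only by its tendons or sutures, keeping it wet and slack.
3. Check that it doesn't rub against the electrodes or chamber.

Before Friday, practise on a spare carcass, have an experienced colleague take the other leg, and incubate both in dye unmounted. A rim on yours alone confirms it. If both are clean, check your mounting.

Exclude Tuesday's force data, and set a minimum baseline force for accepting Friday's muscles.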